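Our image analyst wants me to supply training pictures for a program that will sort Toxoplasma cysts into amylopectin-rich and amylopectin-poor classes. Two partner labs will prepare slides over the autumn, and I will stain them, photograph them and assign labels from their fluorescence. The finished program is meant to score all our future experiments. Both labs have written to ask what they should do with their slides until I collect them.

The labels will come from brightness, so anything that dims a slide gets built into the program. If I just say "preserve them as usual," one lab may fix and store in methanol at −20 °C, as one might for glycogen. Insoluble amylopectin doesn't need that protection, and the treatment lowers periodic acid–Schiff fluorescence. Worse, that lab's trends would still look sensible, so I might never notice rich cysts falling below my cutoff.

I'll send both labs the same instruction: "Give the deposited cysts 30 minutes in 4% paraformaldehyde in phosphate-buffered saline, then leave them in that buffer, without fixative, at 4 °C." I won't allow a later transfer to methanol for transport, since that combination hasn't been tested.

I have no number for the dimming, so I can't correct for it, and any methanol slides must stay out of the training set. I also don't know whether refrigerated slides last all autumn. I'll check short against long storage on one divided preparation before labeling anything, then use a single exposure and one set of cutoffs throughout.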